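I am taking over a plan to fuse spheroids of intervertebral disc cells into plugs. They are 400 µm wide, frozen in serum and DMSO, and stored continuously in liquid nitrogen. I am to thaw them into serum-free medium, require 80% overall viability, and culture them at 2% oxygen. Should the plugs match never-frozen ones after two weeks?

Warming during storage is the obvious fear, but these stay in liquid nitrogen until use. What bothers me is scoring whole spheroids when only their outsides make contact. An average over the wrong territory flattens a sharp local difference, which is why measuring conventional compartments of fly brains misses the male-enlarged regions that cross them.

My territory is mostly core. I could lose the outer 10 µm, read 86%, and believe that the spheroids were ready to join.

I cannot assume a match. Cartilage microtissues diluted directly into serum-free medium can lose their surface cells, presumably to oncotic shock, and retain glycosaminoglycan-poor seams. I only suspect this for disc cells, so I will run a pilot against direct dilution and unfrozen controls. One 1 mL vial will go through 10 mL of warm, DMSO-free 90% serum, five minutes each in 50% and 10%, then serum-free medium. If I am right, that should reduce surface death on confocal imaging and strengthen Alcian blue staining at the joints on day fourteen.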